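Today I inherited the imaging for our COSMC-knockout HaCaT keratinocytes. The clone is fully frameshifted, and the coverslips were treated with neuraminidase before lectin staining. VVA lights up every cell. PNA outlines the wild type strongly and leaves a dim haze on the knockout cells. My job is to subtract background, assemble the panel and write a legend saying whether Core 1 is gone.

I cannot use that haze as my zero, because it could be the very glycan I am asking about. COSMC2, once written off as a pseudogene, seems able to stand in poorly for COSMC and keep some C1GALT1 active. Only lectin evidence supports this, and HaCaT may differ. I need C1GALT1-knockout HaCaT cells, treated identically and imaged alongside ours at one long exposure. Their signal is what I will subtract, and anything left is probably Core 1. Until then, the haze stays in the panel and the legend says "strongly reduced".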